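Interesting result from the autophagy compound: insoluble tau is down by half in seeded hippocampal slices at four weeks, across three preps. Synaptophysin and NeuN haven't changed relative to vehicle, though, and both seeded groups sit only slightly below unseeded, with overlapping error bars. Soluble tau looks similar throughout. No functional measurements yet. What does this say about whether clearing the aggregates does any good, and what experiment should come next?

It doesn't yet tell you either way. The compound lowers insoluble tau, but seeding caused little measurable damage, so there was almost nothing to rescue.

Next, establish a deficit. Compare seeded and unseeded slices at four, six and eight weeks, adding evoked field potentials or multielectrode recordings, since function may decline before these markers do. Save the medium for neurofilament light. If nothing separates, increase the seed dose or use a more aggressive tau model.

Then test seeded and unseeded slices with and without compound, blinded and powered by independent preps. Start one arm after aggregates have formed, with a baseline harvest, because your result could reflect prevention rather than clearance. Check soluble seeding activity too, as unchanged soluble tau levels can hide toxic species.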